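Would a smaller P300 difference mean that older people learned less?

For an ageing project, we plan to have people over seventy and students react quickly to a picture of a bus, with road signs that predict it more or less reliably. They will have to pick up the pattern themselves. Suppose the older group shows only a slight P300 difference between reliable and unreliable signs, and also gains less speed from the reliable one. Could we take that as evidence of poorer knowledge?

**Accepted answer:** That result alone wouldn't show it, as they might know the pattern and use it less. Among young adults who can state such a rule, the P300 advantage can become undetectable on equally fast trials, and a similar advantage separates quick from sluggish responses to the reliable cue. The evidence is inconsistent between labs, so treat it as a possibility to check in both your age groups.

Ask everyone to describe the pattern, and analyse late trials from those who can. Keep the same statistical test throughout. Within individuals, compare signs on trials whose reaction times differ by under 5 ms, repeating at 10 and 15 ms. Also compare the fastest and slowest thirds of reliable-sign trials.

Above all, run equally small unmatched samples from those same individuals and compare the effects with confidence intervals. An already slight effect is easily lost just by dropping trials, which would make a matched null meaningless.

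An effect that survives matching carries information beyond speed. If it holds unmatched, clearly shrinks when matched, and quick trials show larger P300s, describe it as linked to performance. Either way, compare the age groups' knowledge using their descriptions.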